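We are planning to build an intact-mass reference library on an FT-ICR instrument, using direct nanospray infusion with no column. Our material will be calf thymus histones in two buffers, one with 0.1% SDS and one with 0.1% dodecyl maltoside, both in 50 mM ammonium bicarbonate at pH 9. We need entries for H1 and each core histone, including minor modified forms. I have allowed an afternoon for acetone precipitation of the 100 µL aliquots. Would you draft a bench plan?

Replace the acetone precipitation with trichloroacetic acid (TCA) precipitation for both buffers. With these histones under these conditions, acetone yields no detectable H1, favors H4 and generates satellites at +98 Da intervals. Your library could lack H1 entirely while listing preparation artifacts as minor forms. The evidence is narrow and has no numbers attached, but TCA does retain H1, and it behaves similarly with your two detergents. Shortening the acetone step is no cure, since the satellites appear even after 2 minutes at room temperature.

Treat each aliquot as follows.

1. Drip 33 µL of 100% (w/v) TCA into the 100 µL, bringing it to roughly 25%.
2. Hold it on ice for half an hour.
3. Pellet the protein at 10,000 g for 10 minutes at 4°C, and pipette off the supernatant.
4. Give the pellet two 500 µL rinses with ice-cold acetone, each followed by 5 minutes at 16,000 g and 4°C.
5. Let it air-dry, then dissolve it in your spray solvent.
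6. Before collecting library spectra, confirm that the pellet has dissolved, that H1 is visible and that the +98 Da series is absent.

Enter masses in the library, but do not enter relative histone intensities as the composition of the stock, because TCA tilts recovery toward H1. Avoid substituting spin gel filtration or chloroform/methanol/water, as either will cost you much of some histones.

Should you still want acetone, spend one aliquot on a direct check. Precipitate half each way, put the input, pellets and supernatants on a gel, and infuse both redissolved pellets. If H1 loss or satellites turn up in both, investigate what the two procedures share, including the acetone rinses. If both are sound, either will serve. If the fault is confined to acetone, or your afternoon has no room for the check, prepare the whole library with TCA.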